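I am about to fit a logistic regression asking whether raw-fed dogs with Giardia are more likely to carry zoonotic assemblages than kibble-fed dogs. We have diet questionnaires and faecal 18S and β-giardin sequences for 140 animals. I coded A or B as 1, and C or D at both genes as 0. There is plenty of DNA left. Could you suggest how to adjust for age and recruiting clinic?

Repair the outcome variable before fitting anything, because your zeros are not established negatives. In a co-infected dog, both PCRs may preferentially copy C or D. They are particularly liable to miss B, and β-giardin can miss much of the A too. Your odds ratio could partly reflect which infections are easiest to see.

First, recode those zeros as undetermined. Next, sequence glutamate dehydrogenase from every extract, blind to diet. Expect many failures, and consider PCRs specific for A and B. Verify detection using prepared mixtures with C or D in excess, since support for any general pattern of primer bias is slight.

Assign 1 for trustworthy A or B at any locus, repeating doubtful calls. Assign 0 only when assays able to uncover both in mixtures have succeeded and found neither. Leave the remainder undetermined, and borrow no published correction factor.

Tabulate minimum carriage and undetermined numbers by diet. Then fit diet, age and clinic to the resolved dogs. Refit with undetermined dogs set to 0 or 1 separately within each diet group. If the conclusion changes, these data cannot settle it.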